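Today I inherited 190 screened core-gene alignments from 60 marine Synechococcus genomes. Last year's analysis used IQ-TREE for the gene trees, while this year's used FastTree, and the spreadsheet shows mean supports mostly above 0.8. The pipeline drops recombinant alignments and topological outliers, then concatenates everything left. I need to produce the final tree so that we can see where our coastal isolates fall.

FastTree's SH-like supports generally sit well above IQ-TREE's SH-aLRT supports, even on a common scale. That matters when mean support decides which loci stay, because an inherited cutoff may then exclude almost nothing. Our pipeline concatenates everything that survives the two screens, so the spreadsheet's support column decides nothing. I have no cutoff to recalibrate and no reason to rebuild the gene trees. I will join all 190 alignments, run IQ-TREE with model selection and several independent searches, and locate the coastal isolates on the best tree.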